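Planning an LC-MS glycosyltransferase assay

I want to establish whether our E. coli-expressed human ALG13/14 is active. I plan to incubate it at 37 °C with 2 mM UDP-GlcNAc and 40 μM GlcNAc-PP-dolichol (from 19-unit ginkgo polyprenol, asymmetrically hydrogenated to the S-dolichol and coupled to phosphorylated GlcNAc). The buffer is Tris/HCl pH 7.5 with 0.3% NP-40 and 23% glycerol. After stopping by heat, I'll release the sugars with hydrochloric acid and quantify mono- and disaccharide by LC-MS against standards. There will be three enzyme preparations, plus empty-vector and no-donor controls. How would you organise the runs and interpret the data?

The acceptor's plant origin stands out, because a poorly recognised lipid could make active enzyme look dead. However, ginkgo polyprenol already has the same arrangement of trans and cis units as mammalian dolichol. Asymmetric hydrogenation supplies the saturated S-configured α-unit, and 19 units is a major human chain length. Your acceptor is effectively the natural substrate, so active ALG13/14 should extend it.

Start with a pilot time course, perhaps 0, 5, 15, 30 and 60 minutes at two or three enzyme concentrations. Choose conditions giving linear product formation below roughly 20% conversion, or 8 μM product. Then run all three preparations in duplicate or triplicate, each with its no-donor control, alongside matched empty-vector material. Heat and hydrolyse everything identically, taking standards through the same mild acid treatment to correct for recovery. Randomise injections and intersperse blanks and calibrants.

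Identify N,N′-diacetylchitobiose by retention time and mass (about m/z 425 protonated, or 447 with sodium). Calculate conversion from calibrated disaccharide relative to the starting acceptor, since acid also releases GlcNAc from any UDP-GlcNAc present. Report specific activity as the mean and spread of the three preparations.

Disaccharide that increases with time and enzyme amount, while staying at background in both controls, establishes that your ALG13/14 is active. If none appears even with more enzyme and longer incubation, the preparations have no detectable activity under these conditions.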